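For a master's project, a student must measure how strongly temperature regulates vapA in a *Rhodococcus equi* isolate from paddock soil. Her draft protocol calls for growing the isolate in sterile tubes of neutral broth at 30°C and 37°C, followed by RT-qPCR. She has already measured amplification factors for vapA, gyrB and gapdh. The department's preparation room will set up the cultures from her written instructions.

**Question 1. Which omission could most distort her answer?**

She has not said what the tubes are made of. Polypropylene, polystyrene and polyethylene terephthalate can all activate vapA at a temperature that normally keeps it quiet. The baseline may climb so far that a difference of a hundredfold or more looks like only a few fold. Correct pH and good primers offer no protection, and changing brands is unreliable because even lots of one product differ. She should request glass by name for every stage, including starters.

**Question 2. How should she produce and analyze the samples?**

She should shake overnight starters at 200 rpm and 30°C in brain heart infusion at about pH 7. These are diluted to an OD600 of 0.1, with 3 ml in each loosely capped 16 mm glass tube, giving three independent cultures per temperature. A pilot growth curve tells her when to harvest both sets at the same phase. She then confirms that the broth has not acidified and preserves the RNA immediately. A quick centrifugation in plastic is acceptable, but live cells should not wait there.

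For each gene, she finds Q = A^(Cq in 30°C glass − Cq in the test culture), where A is its amplification factor per cycle. She divides the vapA value by the geometric mean of the gyrB and gapdh values, provided both genes are stable.

**Question 3. What would justify trusting the baseline, or using disposables?**

The 30°C cells should contain a little measurable transcript and no VapA detectable by immunoblot, with roughly two orders of magnitude more transcript at 37°C. Her replicates set the acceptance limits, and a weak contrast should prompt a vessel check.

Disposables qualify only when several tubes from a recorded lot match glass within replicate variation at 30°C, equally filled and shaken. PTFE, autoclaving or siliconizing may help but need the same verification. Few strains have been examined, so only this comparison reveals how hers behaves.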